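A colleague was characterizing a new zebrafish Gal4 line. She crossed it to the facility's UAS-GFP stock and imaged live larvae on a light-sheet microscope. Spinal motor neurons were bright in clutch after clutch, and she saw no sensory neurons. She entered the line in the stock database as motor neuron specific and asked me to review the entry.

The entry claims more than the images show. Her UAS-GFP insertion might express poorly in sensory neurons even when Gal4 is present, and every clutch would inherit that blind spot. She should cross the same stock to a driver known to work in sensory neurons. If they stay dark, her images cannot exclude them. She should also cross her new line to an independent UAS reporter insertion and image at the same age. Clearly identified sensory labeling there would outweigh the original negative. Meanwhile, the entry should name the reporter and list sensory expression as unresolved.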